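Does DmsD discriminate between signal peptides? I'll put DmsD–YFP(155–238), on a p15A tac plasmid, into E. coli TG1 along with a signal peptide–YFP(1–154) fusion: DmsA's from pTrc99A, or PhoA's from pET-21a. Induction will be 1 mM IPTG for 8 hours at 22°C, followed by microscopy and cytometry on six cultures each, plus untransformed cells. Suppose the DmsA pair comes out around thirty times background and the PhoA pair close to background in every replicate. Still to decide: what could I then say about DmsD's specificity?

Let's imagine we announce that DmsD rejects the PhoA peptide and later prove wrong. What did our controls miss? The bright DmsA pair shows that the DmsD fusion works, and untransformed cells define background, but nothing shows that the PhoA fusion was ever made.

So we trace its expression. pTrc99A uses a trc promoter, which the host RNA polymerase reads. pET-21a uses a T7 promoter, and TG1 has no T7 RNA polymerase. IPTG lifts repression but cannot supply that enzyme. We should expect at most trace PhoA fusion, and therefore dark cells in all six cultures, whatever DmsD can bind.

Even with expression fixed, we have a second problem. PhoA's peptide directs Sec export, which could carry its YFP fragment away from cytoplasmic DmsD. Losing most of that pool is plausible and would also mimic discrimination.

We could therefore say that the DmsA pair complements, consistent with binding, but nothing about specificity. We should move the PhoA fusion into pTrc99A with the same translation start context, then immunoblot fractionated cells for comparable soluble, cytoplasmic, uncleaved fusions. If export depletes it, we can use an export-defective version or compare binding with purified components. Only then would a dark PhoA pair indicate discrimination.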